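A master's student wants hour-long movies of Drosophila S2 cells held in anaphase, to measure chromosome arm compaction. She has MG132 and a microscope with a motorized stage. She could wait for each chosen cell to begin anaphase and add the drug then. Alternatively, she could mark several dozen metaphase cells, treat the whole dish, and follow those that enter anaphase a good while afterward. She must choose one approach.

Which should she try first?

She should treat the marked metaphase cells. At 25°C, 20 µM MG132 added at onset doesn't stop S2 cells exiting, probably because inhibition builds too slowly.

Which cells should she keep?

Using that dose and temperature, she should keep those entering anaphase 30–60 minutes after addition, which arrest for hours. She will lose others to metaphase arrest.

How does she confirm the timing?

She should run a pilot with a vehicle dish, plot each outcome against time from dosing to onset, and use the interval that yields anaphase arrests.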